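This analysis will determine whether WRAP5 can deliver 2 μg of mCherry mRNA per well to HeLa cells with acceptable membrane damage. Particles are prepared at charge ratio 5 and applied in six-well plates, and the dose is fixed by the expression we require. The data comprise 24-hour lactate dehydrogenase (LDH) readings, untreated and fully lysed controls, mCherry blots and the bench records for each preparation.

LDH escapes when membranes are damaged, and fresh particles can cause more damage than stored particles of identical composition. Pooling preparations by dose would hide this, so we will treat time since mixing as a formulation variable. Fresh particles and particles kept assembled at 4 °C for 30–90 days will share one plate and one blot. Toxicity will be 100 × (treated − untreated) ÷ (fully lysed − untreated). Because prior evidence is thin, we will prefer aged particles only if toxicity falls, ideally well below 20%, while expression remains adequate.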